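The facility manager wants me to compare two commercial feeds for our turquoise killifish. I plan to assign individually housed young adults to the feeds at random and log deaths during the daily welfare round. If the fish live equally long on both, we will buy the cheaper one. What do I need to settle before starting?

The purchase rests on a finding of no difference, and a nonsignificant logrank test cannot supply that. In fertile wild-type C. elegans at 25°C, it can miss a diet effect of around 15% in mean lifespan, because the curves separate early and later meet. I don't know that fish feeds behave like this, but it gives me a reason to look.

I will overlay Kaplan-Meier curves from comparable colony records, or run a parallel pilot if we have none. If a gap opens early and is mostly gone once three quarters of the fish have died, I will prespecify the generalized Wilcoxon test for the new cohort. It weights each death by the number still at risk, so later deaths dilute an early effect less. If the gap lasts or appears late, logrank stays primary. The manager will see both either way.

We must also agree beforehand how many days of mean lifespan we would care about losing. I will recommend the cheaper feed only if, after replication, the confidence interval for the mean difference excludes that loss.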